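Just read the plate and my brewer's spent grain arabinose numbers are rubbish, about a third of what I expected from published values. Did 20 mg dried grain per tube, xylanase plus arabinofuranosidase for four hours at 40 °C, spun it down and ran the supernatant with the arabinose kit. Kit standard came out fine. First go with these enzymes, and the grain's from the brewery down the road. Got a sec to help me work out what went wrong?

My best bet is that the enzymes only reached part of the arabinoxylan. Published values usually come from acid hydrolysis, and spent grain is insoluble, lignified and cross-linked by ferulate, so getting a third from untreated material is quite plausible.

If you want total arabinose, mill the grain finely and heat 10 mg in 1 mL of 2 M TFA for an hour at 121 °C in a sealed tube. Evaporate the acid in a hood, redissolve in buffer and run the kit, carrying an arabinose standard through to correct for losses. This is also the quickest diagnosis. Roughly 6 to 10% of dry weight means your digestion was incomplete, while another low result points to the batch or your calculation, so recheck dilutions and moisture.

If you need the enzyme route, pretreat 20 mg with 0.5 mL of 1 M NaOH overnight at room temperature. Neutralise, dilute about fivefold in 50 mM buffer at the enzymes' recommended pH, and digest the whole slurry overnight. Include a no-enzyme blank.

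Run soluble wheat arabinoxylan alongside, since the kit standard only tests detection. Almost no release suggests inactive enzyme or the wrong pH. Partial release suggests your arabinofuranosidase can't tackle doubly substituted xylose, which is common in barley, so add a GH43 with that specificity. If yours is a GH62, it may also miss single arabinoses on neighbouring xyloses. That varies between enzymes, so check whether adding a GH51 to one tube releases more. Even then, expect somewhat less than the acid value.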